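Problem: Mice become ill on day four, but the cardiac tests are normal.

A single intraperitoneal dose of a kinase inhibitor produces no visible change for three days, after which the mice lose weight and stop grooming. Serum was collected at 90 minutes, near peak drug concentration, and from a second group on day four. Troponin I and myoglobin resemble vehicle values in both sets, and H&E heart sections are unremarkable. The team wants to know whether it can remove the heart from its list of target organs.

Likely cause: Neither collection covered the period when leakage could have been greatest. Ninety minutes may precede injury, and by day four release may have ended in a heart that is still damaged. H&E can look normal in injured mouse hearts, so keep the heart on the list.

Remedy: Repeat the experiment with terminal groups at about 24 and 48 hours, while the mice still appear healthy. Add a group at 6–8 hours if numbers permit. Give each time its own vehicle controls, bled identically and preferably without cardiac puncture. Give troponin more weight than myoglobin, which skeletal muscle also releases. Preserve heart tissue in glutaraldehyde for electron microscopy, including tissue from any mice later euthanized for illness.

Verification: These times rest on limited evidence, and results vary between laboratories. Troponin may return to baseline after 36 hours or remain clearly raised at 48. Check your model by sampling at roughly 2, 6, 12, 24, 36, 48 and 72 hours, as animal numbers and humane endpoints allow. Limit any negative conclusion to the hours tested.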